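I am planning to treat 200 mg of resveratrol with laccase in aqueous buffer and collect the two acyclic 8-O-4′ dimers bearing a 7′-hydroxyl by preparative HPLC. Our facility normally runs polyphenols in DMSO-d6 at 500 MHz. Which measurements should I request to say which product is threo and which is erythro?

Request carbon spectra of both products in DMSO-d6, acquired and referenced identically, plus HSQC and HMBC to find C-7′ and C-8′. The familiar H-7′/H-8′ coupling test fails in that solvent, where either product gives about 6–7 Hz.

The two carbons differ between isomers by roughly 0.5–1 ppm. Following literature precedent, name the product with both signals further downfield threo.

Also book proton spectra in acetone-d6, where the threo alcohol's H-8′ splitting is about 1 Hz wider. Adopt the names if both tests agree, and otherwise mark them provisional.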